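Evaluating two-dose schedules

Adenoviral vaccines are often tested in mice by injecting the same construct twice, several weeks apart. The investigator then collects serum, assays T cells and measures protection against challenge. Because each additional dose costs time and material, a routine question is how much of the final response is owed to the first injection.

Use animals given buffer and then vaccine as the primary comparator, subtracting their mean log titer from that of animals vaccinated twice. Substituting empty vector for buffer generally exaggerates the prime's worth, since mice exposed to adenovirus type 5 usually mount diminished antibody and CD8 responses, or none, to antigens it later encodes. Occasionally antibodies rise instead, notably against epitopes on the capsid fiber or Friend virus antigens. Published experience is inconsistent, so check your own system by comparing an additional empty-vector-first arm with the buffer-first arm, separately for antibodies, T cells and protection.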